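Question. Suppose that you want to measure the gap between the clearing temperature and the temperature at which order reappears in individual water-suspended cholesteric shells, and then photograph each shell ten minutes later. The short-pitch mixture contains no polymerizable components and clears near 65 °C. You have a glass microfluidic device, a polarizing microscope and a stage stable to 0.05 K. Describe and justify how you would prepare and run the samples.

Model answer. Heat-induced curing might shift the transitions in a reactive mixture, but nothing here can polymerize. The demanding feature is that a stabilized interface has to persist through a phase change in both directions. How a stabilizer sits at an interface depends on the liquids on either side, so one selected for the starting state may fail when that state is lost or restored.

The customary stabilizer here would be 87–89% hydrolyzed polyvinyl alcohol (PVA). According to an untested proposal, the isotropic liquid takes up its acetate groups and the cholesteric rejects them, opening holes in the coverage. The experiment would then yield clearing temperatures, but lose its shells at the second transition, well before the photographs.

The grade must therefore be chosen for the thermal program. At 5 wt%, 80–89% grades let shells burst within seconds of cooling back, while 98–99+% grades preserve them. Dissolve 99+% PVA (85–124 kg/mol) at 5 wt% and 90–95 °C, cool it, and use it for both the core and the surrounding phase. This grade also keeps the molecules tangential to the surface right up to clearing, so no anchoring change complicates the first reading.

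Because survival is documented for only one family of mixtures, first count a small sample before and after the full program. For the measurements, approach clearing at about 0.3 K/min, cool at the same rate, and film throughout to obtain both temperatures. Expect irregular fans in the final photographs. Use fresh shells for each run, since survival over repeated cycles isn't established even with this grade.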